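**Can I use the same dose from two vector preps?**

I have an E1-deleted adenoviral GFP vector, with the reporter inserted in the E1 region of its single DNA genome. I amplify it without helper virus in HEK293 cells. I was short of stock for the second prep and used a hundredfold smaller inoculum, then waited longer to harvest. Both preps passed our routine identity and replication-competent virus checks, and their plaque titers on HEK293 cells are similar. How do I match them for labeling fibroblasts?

Most people would simply add equal plaque-forming units, and that is the right choice here.

There is a situation where a tiny inoculum undermines this. If a genome comes in separate segments and the producer cell replaces the function of one, particles missing that piece can still grow. With little co-infection to restore it, they can build up, so the plaque titer stays normal while the useful cargo dwindles.

Your cells do supply E1, but your vector's genome is one DNA molecule. The GFP cassette is physically joined to the genes required for plaque formation, so there is no separate piece to leave behind during packaging. Starting with less stock does not create that problem, and your routine checks already address the usual concerns about the vector.

Titrate both preps in the same run, with replicates. For each well, multiply the number of fibroblasts by your chosen plaque-forming units per cell and divide by the titer to get the volume. If these fibroblasts are new to you, try a short dose series for brightness and toxicity, then use that dose for both preps.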